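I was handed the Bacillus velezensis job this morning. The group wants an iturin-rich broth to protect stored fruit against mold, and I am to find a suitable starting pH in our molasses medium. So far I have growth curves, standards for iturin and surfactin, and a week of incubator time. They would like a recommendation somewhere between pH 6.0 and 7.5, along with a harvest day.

My instinct is to put MES in the acidic flasks because its pKa fits. But in B. subtilis, 100 mM MES can cost most of the mycosubtilin, which belongs to the iturin family. If that carries over, I would reject low pH for the wrong reason. A mixture could handicap the whole series.

I will therefore add only MOPS, at 20.9 g/L of free acid, set each pH at incubation temperature, and filter-sterilize. Somewhat looser pH control is a fair price. The pH 6.0 flasks will be poorly buffered, so I must read their pH curves before interpreting them.

I cannot stop at 48 hours either. Surfactin can build up later, and my iturin might pass through a maximum as mycosubtilin can. I will follow both compounds, dry weight and pH at 12-hour intervals to 72 hours, or longer if titers keep climbing.

I am extrapolating from narrow evidence to another species and medium. To check, I will add separate MES flasks and unbuffered flasks at pH 6.5. Normal growth with less product than the unbuffered control would implicate the buffer.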